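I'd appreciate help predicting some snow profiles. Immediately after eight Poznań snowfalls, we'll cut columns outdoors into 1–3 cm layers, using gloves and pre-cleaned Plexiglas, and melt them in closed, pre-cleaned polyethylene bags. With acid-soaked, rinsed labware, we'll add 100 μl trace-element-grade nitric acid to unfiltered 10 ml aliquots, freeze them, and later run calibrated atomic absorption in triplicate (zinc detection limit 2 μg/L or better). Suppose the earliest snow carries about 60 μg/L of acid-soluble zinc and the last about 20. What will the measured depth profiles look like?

The earliest snow lands at the bottom, and sampling immediately leaves little time for melting or later deposition to disturb that order. Roughly, a 2 cm layer covering 100 cm² gives me 20 ml of water, holding 1.2 μg of zinc at the base and 0.4 μg at the top.

Could zinc from air, gloves or bags hide that difference? Flattening it would take an extra 0.8 μg, or 40 μg/L, delivered selectively to the upper samples. With cleaned tools, closed bags and trace-grade acid, I'd estimate a few μg/L at most, spread across all layers. A bag blank would reveal that offset.

I also wonder whether zinc could go unrecovered. The acid comes to roughly 0.15 M, far more than snow dust should neutralise, so it will keep zinc dissolved. Some could stay on bag walls or settled particles before acidification, but erasing the gradient would require losing two thirds from the bottom samples alone. That seems unlikely with promptly sampled, well-mixed melts.

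I expect zinc to increase with depth, from about 20 μg/L at the surface to about 60 μg/L at the base of each fresh fall, all at least ten times the detection limit. Shallow falls will show fewer steps and somewhat less contrast, because each slice averages more of the event.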